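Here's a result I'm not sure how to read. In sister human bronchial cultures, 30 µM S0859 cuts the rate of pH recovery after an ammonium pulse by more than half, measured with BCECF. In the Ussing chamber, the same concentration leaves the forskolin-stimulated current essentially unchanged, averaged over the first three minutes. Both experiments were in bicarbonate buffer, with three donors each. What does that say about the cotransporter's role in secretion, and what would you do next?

The cotransporter probably helps these cells recover from an acid load, but you can't yet rule out a role in secretion. In human bronchial cultures, S0859 can briefly raise the current, possibly through calcium-activated chloride channels. That could cancel a modest fall in a three-minute average, which may also miss slow inhibition as the drug crosses the filter. Chloride also carries most of the current and may compensate for lost bicarbonate secretion.

I'd check the traces for an early bump and a late decline, then repeat with amiloride present, following basolateral S0859 for 20 to 30 minutes against a DMSO control and reading the plateau. Inserts pretreated with CFTRinh-172 should show how long any bump lasts. Run the experiment with and without 100 µM bumetanide pretreatment, or in chloride-free buffer, to expose the bicarbonate component. Any drop should disappear in bicarbonate-free HEPES, a useful check because S0859 also inhibits monocarboxylate transporters.

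If the current still holds, measure bicarbonate output by pH-stat, since electroneutral secretion is invisible to short-circuit current.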